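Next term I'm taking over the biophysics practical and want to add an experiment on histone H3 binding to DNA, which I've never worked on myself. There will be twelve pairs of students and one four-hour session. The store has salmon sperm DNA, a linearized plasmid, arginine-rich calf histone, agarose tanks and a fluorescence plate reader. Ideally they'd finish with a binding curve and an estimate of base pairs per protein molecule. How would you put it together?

I'd use dye displacement plus a gel shift. Your histone can be mostly H4, H2A and H2B with little H3, so call the practical core histone-DNA binding, or buy recombinant H3.

Have pairs titrate 0 to 60 µg/mL histone into 10 µg/mL salmon DNA (15 µM base pairs) with 2 µM ethidium bromide in 10 mM Tris, 50 mM NaCl, pH 7.5. Use twelve duplicate points and dye-only blanks in black plates. After 15 minutes, read at 525 nm excitation and 600 nm emission.

Meanwhile, run the same mass ratios with 200 ng plasmid on 0.8% agarose, using SDS-free loading dye.

Divide base pair concentration by protein concentration at the curve's breakpoint, assuming 14 kDa as a rough average. Expect roughly 10 base pairs per protein, an apparent value because the histones are mixed and complexes aggregate. Pilot the range with your lot, check its composition by 15% SDS-PAGE, and stagger reader slots.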